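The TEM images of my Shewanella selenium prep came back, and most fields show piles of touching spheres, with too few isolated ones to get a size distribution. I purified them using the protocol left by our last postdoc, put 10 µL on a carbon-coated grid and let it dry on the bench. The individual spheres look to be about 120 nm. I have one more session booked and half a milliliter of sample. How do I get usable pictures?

The piles most likely formed as the drop dried, sweeping everything in those 10 µL together. Blotting and diluting should fix that, using under 100 µL of your sample.

1. Check a diluted aliquot by DLS if you can. A peak around 130 to 200 nm with a PDI below about 0.25 points to drying. Much larger sizes or rapid settling suggest clumps in the tube.

2. Bath sonicate 50 µL for two minutes in cool water, then make 1:5, 1:20 and 1:100 dilutions in ultrapure water.

3. Glow discharge the grids for about 30 seconds so they wet evenly. Alternatively, give them five minutes on 0.01% poly-L-lysine and rinse, which helps anchor the particles.

4. Apply 5 µL for one minute, then wick it away from the edge with filter paper. Touch the grid to a drop of water, blot again and air dry. No stain is needed.

5. Bring two grids per dilution and screen the 1:20 first. Aim for 200 to 300 particles across several squares.

If the suspension itself is clumped, sonicate a little longer and, if time allows, make a fresh prep with gentler spins and without any detergent washes. Even mild Triton X-100 can clump bacterial selenium particles, possibly by disturbing their natural coating. Detergent effects vary between preps, so if the postdoc's protocol includes one, check DLS size before and after that step.

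Your existing images may also be usable. Touching spheres can be measured by fitting circles manually in ImageJ wherever most of the outline is visible.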